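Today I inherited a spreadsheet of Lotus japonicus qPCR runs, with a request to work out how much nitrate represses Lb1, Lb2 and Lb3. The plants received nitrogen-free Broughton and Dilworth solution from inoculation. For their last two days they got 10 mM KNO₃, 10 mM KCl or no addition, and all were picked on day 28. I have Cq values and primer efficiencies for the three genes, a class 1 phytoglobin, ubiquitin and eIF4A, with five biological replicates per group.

A quick ratio would understate repression if the controls had been receiving nitrate. The 0.5 mM found in many feeds allows nodules to form, yet can remove something like half of a leghemoglobin transcript within two days. In that case I would want new plants with a nitrate-free baseline.

These plants had nitrogen-free solution from the start, though, and the controls never received any nitrate. There is no background repression to account for, so I will do the standard analysis.

1. I will confirm that each assay detects one gene. Lb1 and Lb2 have nearly identical coding regions, so I expect a primer in the 3′ untranslated region for Lb1 and in the 5′ untranslated region for Lb2.
2. I will convert each Cq to a quantity with E^(calibrator Cq − sample Cq), where E is that assay's amplification factor per cycle.
3. After checking that ubiquitin and eIF4A are steady across groups, I will divide each target quantity by their geometric mean in the same sample.
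4. I will compare KCl with no addition. If they agree, added salt is an unlikely explanation for any drop. Age is already matched by the common harvest day.
5. I will calculate fold repression as the untreated mean divided by the KNO₃ mean, with an interval based on the biological replicates. Each gene gets its own figure, since abundant Lb3 would swamp a total.
6. I will look at the class 1 phytoglobin. It should go up as the leghemoglobins go down, which would argue against general RNA loss.

If those checks pass, I can send the ratios as they stand. I will describe them as the effect of two days of 10 mM nitrate on transcripts, relative to nitrate-free plants, and make no claim about protein or fixation.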